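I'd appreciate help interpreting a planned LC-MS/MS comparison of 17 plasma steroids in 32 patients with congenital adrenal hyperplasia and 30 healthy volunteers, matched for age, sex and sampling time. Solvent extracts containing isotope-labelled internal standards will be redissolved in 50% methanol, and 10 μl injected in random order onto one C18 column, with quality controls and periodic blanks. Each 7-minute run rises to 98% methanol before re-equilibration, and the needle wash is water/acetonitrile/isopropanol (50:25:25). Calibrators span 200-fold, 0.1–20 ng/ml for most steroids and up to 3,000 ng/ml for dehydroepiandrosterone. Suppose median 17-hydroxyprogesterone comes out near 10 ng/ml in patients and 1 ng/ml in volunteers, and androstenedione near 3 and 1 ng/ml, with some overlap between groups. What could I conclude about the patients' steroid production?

Let's imagine the comparison misled us despite clean controls. Periodic blanks could miss carryover immediately after an extreme patient sample, and internal standards wouldn't correct it. But with a strong needle wash and 98% methanol, we would expect roughly 0.1% or less. Even a 200 ng/ml sample would then add only 0.2 ng/ml to the next. That could nudge an occasional volunteer upwards, but random order spreads it across both groups, and it cannot plausibly create gaps of 9 and 2 ng/ml.

We might also have patients above the 20 ng/ml top calibrator, where mid-range controls say little about linearity. Those samples need dilution and reassay for accurate individual values, but all four medians lie within range and don't depend on how high the extremes are.

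So we can conclude that patients have about tenfold higher median 17-hydroxyprogesterone and threefold higher androstenedione. This fits precursor accumulation and diversion towards androgens, most typically from 21-hydroxylase deficiency. Overlap is unsurprising with differing severity and any glucocorticoid treatment. Increased adrenal output is the likeliest explanation, although these ratios describe circulating concentrations at sampling and are not measured production rates.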